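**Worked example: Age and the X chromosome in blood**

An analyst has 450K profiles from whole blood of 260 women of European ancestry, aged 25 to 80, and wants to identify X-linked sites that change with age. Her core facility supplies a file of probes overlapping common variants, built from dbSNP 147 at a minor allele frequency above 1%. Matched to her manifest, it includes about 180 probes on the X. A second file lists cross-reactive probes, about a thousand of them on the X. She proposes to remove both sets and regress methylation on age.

She should proceed as proposed. A variant filter fails on the X when its source list leaves that chromosome out. The Chen 2013 polymorphic list, for example, removes many autosomal probes but no X or Y probes, and a user who sees only the total may believe that all chromosomes were screened.

Here the file already shows about 180 X entries, in line with the roughly 150–180 expected on the 450K at this frequency threshold. Coverage is present, and there is no reason to replace the list or loosen the threshold to match some array-wide percentage. The cross-reactive count also falls within its usual range of about 800–1,300.

The remaining work is routine. She removes probes that fail detection or bead count criteria, drops the union of the two files, and fits age at each retained X probe, adjusting for cell composition and batch. Her report gives the dbSNP version, the threshold and the actual removals. These may be slightly lower than the file counts, because some probes will already have failed an earlier step.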